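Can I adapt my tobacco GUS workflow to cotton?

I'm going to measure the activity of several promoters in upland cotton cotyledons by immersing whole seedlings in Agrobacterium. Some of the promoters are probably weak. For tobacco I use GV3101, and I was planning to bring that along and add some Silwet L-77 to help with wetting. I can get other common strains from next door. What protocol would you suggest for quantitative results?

Start with EHA105, and replace the Silwet with 0.01% Tween 20. In cotton cotyledons, GV3101 can cost you about 90% of the signal available from LBA4404. LBA4404, however, induces the wound marker GhWRKY40 about sevenfold, against fourfold for EHA105, which gives roughly a quarter of its signal. Silwet at 0.03–0.05% strongly raises both signal and marker, while Tween raises only the signal.

For the inoculation, do this:

1. Make and degas half-strength MS, pH 5.8, with 3% sucrose and 165 µM acetosyringone.
2. Give surface-sterilized, seven-day-old seedlings a two-hour soak and a two-minute vacuum at 0.7 kg/cm². Leave bacteria out at this stage or you will kill the plants.
3. Move them to the same solution containing Tween and EHA105 at OD600 0.8–1.0. Shake for five hours at 120 rpm and 25 °C, then wash twice.
4. Plate on half-strength MS with 50 µg/mL each of kanamycin and rifampicin, and grow under 16-hour days at 26/20 °C. Plating straight onto cefotaxime abolishes staining.
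5. Harvest on day five. Later harvests and denser cultures buy signal with more stress.

Use intron-GUS to exclude bacterial expression, and inoculate extras because roughly four seedlings in ten won't transform. Express activity as 4-MU per minute per milligram of protein, less the promoterless value for that strain. Follow stress by qRT-PCR of GhWRKY40 against GhUBQ7, calculating 2^(−ΔΔCt) relative to mock.

Those signal ratios are known for just one promoter, so run your weakest construct and 35S intron-GUS in both EHA105 and LBA4404, with promoterless and mock controls and at least three seedlings each. Keep EHA105 if it clears background. Failing that, take LBA4404 if it improves both constructs similarly and you can tolerate the stress. If it improves only yours, which suggests a response to infection, or does nothing for yours, carry on with EHA105.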